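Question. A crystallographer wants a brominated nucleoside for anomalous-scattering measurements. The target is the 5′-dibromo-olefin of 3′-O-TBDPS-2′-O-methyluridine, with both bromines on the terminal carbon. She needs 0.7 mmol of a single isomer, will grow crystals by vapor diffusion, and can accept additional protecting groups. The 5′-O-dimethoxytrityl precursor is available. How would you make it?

Model answer. An E/Z mixture might seem the main threat, but two identical terminal substituents make one impossible.

The real difficulty is passing through a reactive intermediate that carries an unguarded group of its own. If ring substituents favor a shape that brings them together, the intermediate may be spent before it can be used.

This is the proposed, unconfirmed fate of the 5′-aldehyde beside uracil on a 2′-O-methyl sugar. Copying the unprotected thymidine route gives chiefly polar material, leaving little to crystallize.

Therefore put a benzoyl on N3 before releasing the alcohol. Treat the precursor with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours, then detritylate with 3% trichloroacetic acid and triethylsilane. Oxidize the purified alcohol with IBX (2.5 equivalents), and add the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents). At about 35% overall, start with 2 mmol, plus some for a pilot.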